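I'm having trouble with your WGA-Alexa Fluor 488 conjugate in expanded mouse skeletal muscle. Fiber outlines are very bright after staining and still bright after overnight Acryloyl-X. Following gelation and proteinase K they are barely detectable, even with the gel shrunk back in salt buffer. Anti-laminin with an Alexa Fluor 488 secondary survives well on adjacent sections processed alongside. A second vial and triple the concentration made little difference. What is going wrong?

Most likely the WGA isn't staying attached to the gel. Your laminin control shows that the dye survives and the Acryloyl-X works, and shrinking the gel rules out dilution. Acryloyl-X anchors through amines, and WGA has few lysines, some already occupied by dye, so much of it can wash out however bright the stain. More lectin won't fix that.

This loss varies between labs, so confirm it. Image a gel just after polymerization, then put half in complete digestion buffer and half in buffer without enzyme. Loss only with enzyme means proteolysis is releasing the label, so try a shorter digestion, around two to four hours, checking for tearing. Loss in both halves means the lectin was never anchored. Post-fixing after staining with 4% PFA and 0.1% glutaraldehyde for 10 minutes, then washing well before Acryloyl-X, may help, though it also relies on amines.

For your next run, I'd use biotinylated WGA at 5 to 10 µg/mL, then acrylamide-modified streptavidin at 10 to 20 µg/mL, each overnight with washes, before anchoring. The streptavidin copolymerizes with the gel, keeping the pattern even if the WGA leaves. After digestion, wash out the protease, add about 1 µM biotin-coupled fluorophore overnight, wash and expand. Pilot these starting amounts beside your current stain and a no-WGA control for endogenous biotin. To use your existing vials, add an anti-Alexa Fluor 488 antibody and a fluorescent secondary before anchoring instead.

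You can also replace proteinase K with heat and SDS denaturation, wash out the SDS thoroughly, and apply WGA afterward, though collagen-rich muscle may expand less evenly. If you only need fiber outlines, your laminin stain already does the job.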